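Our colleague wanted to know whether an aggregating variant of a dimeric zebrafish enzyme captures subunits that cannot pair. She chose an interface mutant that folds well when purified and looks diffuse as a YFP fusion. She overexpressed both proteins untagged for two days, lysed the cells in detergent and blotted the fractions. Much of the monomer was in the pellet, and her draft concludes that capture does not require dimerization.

The conclusion needs a missing control: the untagged monomer expressed alone. Neither good folding nor diffuse fluorescence guarantees detergent solubility. Human SOD1 F50E/G51E is nearly native when purified and looks soluble as a fluorescent fusion, yet untagged it pellets about as heavily as the ALS mutant A4V after 48 hours of overexpression in HEK293FT cells. Whether her enzyme behaves similarly is unknown.

She should repeat the fractionation without the aggregating variant, keeping the cells, expression level, harvest time and detergent unchanged. She should then divide pellet signal by supernatant signal and compare that index with those of the wild-type enzyme and the aggregating variant, each expressed alone.

If the monomer is close to wild type, her readout is usable. If its index is high, she should compare it with and without the variant at 24 and 48 hours. Simple subtraction is unsafe because co-expression can change the background itself. She would also need separate evidence of association, such as retention in the variant's inclusions after saponin treatment, confirmed with swapped tags and each fusion alone.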